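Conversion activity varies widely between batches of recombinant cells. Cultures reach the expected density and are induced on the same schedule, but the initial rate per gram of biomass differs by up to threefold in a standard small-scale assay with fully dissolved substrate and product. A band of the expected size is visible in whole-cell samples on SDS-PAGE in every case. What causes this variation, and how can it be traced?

The likeliest cause is that a varying fraction of the enzyme is folded and active. A whole-cell gel counts inclusion bodies and soluble protein alike, so the band can look constant while activity changes. Small differences in temperature, growth rate or oxygen supply at induction are enough, and inducing by the clock does not guarantee the same physiological state.

Next comes cofactor supply, if the enzyme needs one, since heme, flavin, PLP or metal loading can vary with the medium lot and aeration. Cells harvested after starvation may also regenerate NAD(P)H poorly. Handling matters too, because freezing or long holds can either inactivate the enzyme or raise the apparent rate by making cells leaky. Finally, plasmid loss can leave a nonproducing subpopulation, particularly with ampicillin, and a visible band can hide a threefold difference in amount.

To trace it, assay your best and worst batches on the same day in triplicate, normalized to dry weight, which excludes assay drift and differences in pellet water. Lyse equal amounts, run dilutions of the total, soluble and insoluble fractions on a gel, and assay the lysates with and without added cofactor.

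If activity follows the soluble band while total expression stays constant, folding is responsible. Induce at a fixed density, cool to 18 to 25 °C beforehand, and use less inducer, for example 0.05 to 0.1 mM IPTG. If cofactor closes the gap, supplement the culture with it or its precursor. If the lysates match but intact cells differ, look at permeability and cofactor regeneration, standardize harvest and storage, and add glucose for redox reactions. If total expression is low, compare colony counts with and without antibiotic, and start each culture from a single-use frozen stock.

Should none of these separate the batches, purify enzyme from both and compare specific activities. Meanwhile, log pH, oxygen and medium lot, keep frozen aliquots of a good lysate as a reference, and dose conversions by measured activity.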